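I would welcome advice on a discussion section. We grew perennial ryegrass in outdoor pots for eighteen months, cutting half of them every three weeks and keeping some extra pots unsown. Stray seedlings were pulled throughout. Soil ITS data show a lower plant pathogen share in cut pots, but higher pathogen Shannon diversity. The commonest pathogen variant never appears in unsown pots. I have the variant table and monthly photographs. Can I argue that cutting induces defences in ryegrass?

A "plant pathogen" label means that a genus typically attacks some plant, and that plant need not be ryegrass. Pots left outside for eighteen months readily acquire moss, which stays when seedlings are pulled. One moss parasite could produce both of your patterns. Absence from unsown pots does not identify a host, since grass also changes shade, moisture and the organisms living beneath it.

I would proceed as follows, giving most care to steps 3 and 4.

1. Use the photographs to estimate moss, liverwort and weed cover in every pot, including the unsown ones.

2. Break the guild into variants and genera. For each, take the uncut-minus-cut difference in mean relative abundance and divide it by the guild's difference. Test genera separately with negative binomial models and false discovery rate correction.

3. Verify the largest contributors' identities and read their host records, going beyond the database label. Sort them into plausible ryegrass pathogens, generalists and specialists on other plants. Pyrenophora would be plausible on grass, whereas Eocronartium is described as moss-specific.

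4. Fit your abundance and diversity models again without the dominant taxon, and also without all specialists on other hosts. Present effect sizes beside the originals. Suppressing one dominant fungus raises evenness, so Shannon diversity can climb without any new pathogen arriving.

5. Write the discussion around what remains. An effect that disappears is that taxon's response, and if its host is another plant, you lack clear evidence of changed pressure on ryegrass. An effect shared by ryegrass pathogens makes defences worth testing. A dominant taxon that does attack ryegrass remains relevant too.

6. Examine or sequence moss and ryegrass tissues separately, and see whether the taxon follows moss cover.

Support for the moss explanation is thin, with infection unconfirmed, so let your own table and tissues decide.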